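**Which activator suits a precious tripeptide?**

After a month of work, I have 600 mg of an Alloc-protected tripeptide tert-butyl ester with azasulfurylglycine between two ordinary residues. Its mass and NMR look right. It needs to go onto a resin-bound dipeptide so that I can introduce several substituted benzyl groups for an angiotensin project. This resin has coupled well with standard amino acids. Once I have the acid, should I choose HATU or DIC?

**Best answer:** The normal routine is to activate the acid and couple until the Kaiser test clears, but here that can yield mainly the wrong peptide. While the hydrazide nitrogen next to sulfur is unsubstituted, the fragment can shed two residues and hand only the N-terminal one to your resin, which clears the test just as well. Base-free DIC can also waste it through sulfahydantoin formation.

What matters most is covering that nitrogen temporarily. React your ester with 1.2 equivalents of Fmoc-OSu and 1.4 equivalents of sodium carbonate in aqueous dioxane, allowing an hour on ice and 18 hours at ambient temperature. Budget for losing about a third by the end of purification.

Next, give it 90 minutes in 1:1 TFA/dichloromethane. Couple for 18 hours in DMF with 1.25 equivalents apiece of acid, DIC and HOBt. Acetylate leftover amines before taking Fmoc off with 20% piperidine (two 30-minute rounds). You can now alkylate with Alloc still in place.

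Only one peptide family supports this advice, so start small and confirm by LC-MS that all three residues arrived.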